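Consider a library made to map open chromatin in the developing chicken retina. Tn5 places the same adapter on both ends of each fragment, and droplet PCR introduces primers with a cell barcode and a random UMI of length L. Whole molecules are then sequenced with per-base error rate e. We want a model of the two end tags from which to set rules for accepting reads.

The usual model treats the UMIs as independent draws that match with probability 4^(−L), but it overlooks copying within a strand.

After one priming event, a strand has a 5′ tag and two complementary adapters. If these pair, the untagged 3′ end can extend across that tag, duplicating it without duplicating the insert. A second primer instead supplies an unrelated UMI.

Let f be the copied fraction of dual-barcode reads. Exact agreement essentially requires 2L correct bases, so

P(exact match) ≈ f(1−e)^(2L) + (1−f)4^(−L).

Taking f ≈ 0.8, L = 12 and e = 0.02 gives about one half. Matches are therefore normal, and exact comparison undercounts them.

It follows that we should reverse-complement one tag, reconcile barcodes, and classify UMIs with an edit-distance cutoff that within-cell shuffled pairs rarely pass. Only matched UMIs correct each other, although unmatched and single-barcode reads are also kept. Because repriming can add UMIs, deduplication uses cell barcode and insertion coordinates.

Folding is inferred from read structure, and 0.8 reflects one mammalian platform. Estimate f for retina from the fraction passing your cutoff.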